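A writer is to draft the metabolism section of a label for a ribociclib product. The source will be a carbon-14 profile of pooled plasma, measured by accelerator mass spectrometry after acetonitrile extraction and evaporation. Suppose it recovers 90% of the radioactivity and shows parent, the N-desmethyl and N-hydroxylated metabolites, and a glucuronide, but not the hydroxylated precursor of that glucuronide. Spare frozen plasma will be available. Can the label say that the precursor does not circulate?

The glucuronide without its precursor is the detail to notice. Ribociclib can give exactly this pattern while LC-MS of fresh plasma detects the unstable precursor.

Consider what the numbers measure. Let aᵢ be compound i's share of plasma radioactivity, and rᵢ the fraction of its label recovered, in any chemical form. Then:

Recovery = Σ aᵢrᵢ.

A total of 0.9 fits rᵢ = 0.9 for everything. It equally fits rᵢ = 0 for a compound carrying a tenth of the label and 1 for the rest. Recovery therefore cannot vouch for any one minor metabolite.

That needs a compound-specific measurement. Divide plasma containing the precursor between a single cold precipitation without evaporation and the full preparation. In replicate on one LC-MS, determine:

S = (precursor/parent, full) ÷ (precursor/parent, short).

S clearly below 1 demonstrates preparation loss. Since S says nothing about the subjects' own plasma, next try LC-MS on the spare samples immediately after thawing, using the short preparation if it retains the precursor.

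Leave "does not circulate" out of the draft. If the precursor appears, describe it as circulating but unquantified.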